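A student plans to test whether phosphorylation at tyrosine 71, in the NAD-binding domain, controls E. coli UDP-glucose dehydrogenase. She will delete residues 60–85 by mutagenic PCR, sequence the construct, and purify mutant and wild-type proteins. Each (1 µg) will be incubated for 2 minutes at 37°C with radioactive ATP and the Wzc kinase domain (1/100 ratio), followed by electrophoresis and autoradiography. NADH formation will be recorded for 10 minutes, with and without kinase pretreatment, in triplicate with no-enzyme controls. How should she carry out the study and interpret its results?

Let's ask what our two signals report. The autoradiograph shows phosphate attached anywhere on the protein, while NADH formation requires a folded enzyme that binds NAD and substrate. Deleting residues 60–85 removes 26 residues from the NAD-binding Rossmann fold, which will very probably wreck that domain.

Now suppose tyrosine 71 has no regulatory role at all. We would still expect an inactive mutant that cannot respond to kinase. Its labelling could fall through aggregation or lost kinase recognition, or persist on newly exposed tyrosines. The deletion can therefore give us the hoped-for result even if the hypothesis is false, and sequencing or replicates won't reveal that.

Could a tyrosine-to-phenylalanine substitution have the same problem? It removes only the hydroxyl and keeps the aromatic ring, so serious misfolding is unlikely. We can check that through basal activity and a thermal melt.

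She should therefore make Y71F instead of the deletion, and confirm that it is soluble, folded and active. We then compare it with wild type at equal loading, identifying the dehydrogenase band separately from autophosphorylated Wzc. For initial NADH rates at 340 nm, we pretreat with kinase and unlabelled ATP, including controls lacking each. If Y71F retains basal activity but loses both labelling and the kinase-induced rate change seen in wild type, we have good evidence for regulation through tyrosine 71. Retained labelling points to other sites, and a retained response argues that tyrosine 71 is dispensable. The deletion alone cannot settle either question.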